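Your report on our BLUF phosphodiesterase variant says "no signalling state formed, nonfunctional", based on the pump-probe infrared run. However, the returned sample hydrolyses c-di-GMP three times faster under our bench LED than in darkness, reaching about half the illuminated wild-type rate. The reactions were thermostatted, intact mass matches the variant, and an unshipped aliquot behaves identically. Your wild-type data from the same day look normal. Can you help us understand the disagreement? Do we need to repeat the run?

Your data show that the variant is functional, so our report overstated the result. It should have said "no signalling state detected under these conditions". I'd consider these explanations, likeliest first:

1. The quantum yield is low. A population undetectable after one pulse can accumulate under an LED, especially if recovery is slow.
2. The state forms beyond our time window, which would require longer delays.
3. The variant signals without the usual spectral signature, making activity the better readout.

An identical repeat is unlikely to help. First record UV-visible spectra under your LED alongside wild type, looking for even part of the usual roughly 10 nm red shift and timing its recovery. Then compare activity across light intensities, since needing more light to saturate suggests low yield or faster recovery. If no shift appears, we should try light-minus-dark FTIR under continuous illumination. Weak bands would still be compatible with activity, because any protein already switched on in darkness cancels out. A dark rate above wild type's would hint at that.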